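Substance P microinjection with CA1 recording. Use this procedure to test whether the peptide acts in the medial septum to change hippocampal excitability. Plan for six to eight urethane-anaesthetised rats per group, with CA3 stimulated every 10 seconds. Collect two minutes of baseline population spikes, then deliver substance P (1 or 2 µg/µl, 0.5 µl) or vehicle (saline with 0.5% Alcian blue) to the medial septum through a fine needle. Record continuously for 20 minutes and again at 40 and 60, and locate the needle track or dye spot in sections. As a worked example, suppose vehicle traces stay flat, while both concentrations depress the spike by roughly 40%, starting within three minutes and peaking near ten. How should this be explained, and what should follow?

The population spike reflects how many CA1 pyramidal cells fire synchronously to CA3 input. Electrode drift, anaesthetic fluctuations, injection pressure or dye could reduce it, but these would also affect vehicle animals. An inactive peptide would give the same flat traces as vehicle.

Spread deserves more thought. A 0.5 µl bolus extends roughly 0.5 to 1 mm from the tip, and the dye need not track the peptide. Diffusion through several millimetres to the hippocampus is too slow for onset within three minutes. The adjoining lateral septum and diagonal band could be reached, but exposure is greatest in the medial septum, which has NK1-bearing neurons and projects directly to the hippocampus. Spread therefore limits anatomical precision without making another site likelier.

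The best explanation is that substance P acts in the medial septal region, altering septohippocampal output and reducing evoked CA1 firing. Similar depression at both concentrations suggests a near-maximal response at 0.5 µg. The next steps are lower doses, septal NK1 antagonist pretreatment, and deliberately offset injections to define the responsive boundary. Measuring the field EPSP slope would help separate weaker synaptic drive from reduced pyramidal excitability.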